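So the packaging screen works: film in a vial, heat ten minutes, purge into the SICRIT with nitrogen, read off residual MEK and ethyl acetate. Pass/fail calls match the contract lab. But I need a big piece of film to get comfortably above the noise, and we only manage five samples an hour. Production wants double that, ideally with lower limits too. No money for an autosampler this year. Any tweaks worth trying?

My best bets are to humidify the nitrogen for sensitivity and heat several vials at once for speed. Ten of your twelve minutes per sample are heating, so overlapping them should double throughput by itself. I'd try things in this order:

1. Add water to the nitrogen. In very dry gas, the SICRIT can give far fewer ions and fragment small ketones like MEK, probably because N₂H⁺ protonates them much more energetically than water ions do. Scan a blank from m/z 10: a strong 29 with little 37 or 55 indicates dry chemistry. If so, bubble about three quarters of the flow through pure water upstream of the vial, allow ten minutes to settle and hold it constant. Ethyl acetate may benefit too, but check with a standard.

2. Stagger the heating. Load a sealed vial into a dry block every five minutes and measure each at exactly ten. That gives twelve an hour with the incubation you've already validated, provided the signal returns to baseline between samples.

3. Sharpen the purge. Keep the vial sealed until measurement, with nitrogen reaching the source through a bypass, then switch the flow through the vial. Keep the transfer line short and at about 100 to 120 °C. If you supply much more nitrogen than the source draws, trim the excess, since vented gas carries analyte away.

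4. Use a smaller vial. Going from 20 to 10 mL with the same film can up to double the headspace concentration. Cut the film into loose strips and cap it immediately, as these solvents escape quickly.

5. Raise the temperature. Compare your current setting with 10 and 20 °C higher, using adjacent pieces from one roll. The gain can be large, but back off if the film softens or the background grows as fast as the signal.

6. Spend the acquisition time on your targets. Use SIM or a narrow scan covering m/z 73 and 89, and integrate the whole pulse. Check m/z 61 too, because ethyl acetate fragments readily and gentler inlet voltages may recover signal.

Before chasing sensitivity, run an empty vial. If it shows your target ions, background may be setting the limit, so look at the septa, nitrogen and solvent vapour from production.

Staggering alone needs only a quick carryover check. After the other changes, recalibrate and compare about ten films with the contract lab, including several near the pass/fail limit.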